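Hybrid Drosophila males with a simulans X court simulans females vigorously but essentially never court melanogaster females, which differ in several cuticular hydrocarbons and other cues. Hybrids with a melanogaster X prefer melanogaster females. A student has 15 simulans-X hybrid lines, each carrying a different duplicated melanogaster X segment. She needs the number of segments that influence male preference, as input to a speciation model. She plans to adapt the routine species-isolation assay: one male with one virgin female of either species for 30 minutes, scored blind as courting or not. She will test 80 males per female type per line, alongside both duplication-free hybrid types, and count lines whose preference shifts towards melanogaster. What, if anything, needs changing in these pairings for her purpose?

Let's see what a segment has to do to be counted. Blind scoring handles observer bias, and the two duplication-free hybrids provide the reference points. A duplication that just makes males sluggish should depress courtship generally, so reduced courtship of simulans females wouldn't be persuasive alone. The convincing signal would be males starting to court melanogaster females, and 80 males could reveal a rise from zero to around 10%.

But would a relevant segment produce that rise? These males essentially never court melanogaster females, which differ in several cues. Suppose one segment weakens aversion to one hydrocarbon. The remaining cues could still prevent courtship, and that line would score zero, just like a line with an irrelevant segment. The whole melanogaster X reverses preference, but it changes all the segments together. She would be counting segments sufficient to overcome the whole barrier alone, and could get zero even if many contribute. That would mislead the model.

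More males wouldn't help much if the response stays at the floor, and offering both females together would probably just send them to the simulans one. She needs a female that the control males court some of the time, so a partial change can show. Simulans females perfumed with melanogaster female hydrocarbons should provide that, because the deterrent can be titrated while the other cues stay attractive. Comparing them with sham-treated females also helps separate discrimination from general eagerness.

So I would change the females. Pilot a perfume dose at which about half the duplication-free simulans-X males court, then test every line and both controls in single pairs with perfumed simulans, sham-treated simulans and melanogaster females. Count lines whose discrimination against perfumed or melanogaster females is weaker than the simulans-X control's, allowing for the multiple comparisons. That number should enter the model as a minimum, since segments acting on other cues, or masked by the simulans alleles still present, could be missed.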